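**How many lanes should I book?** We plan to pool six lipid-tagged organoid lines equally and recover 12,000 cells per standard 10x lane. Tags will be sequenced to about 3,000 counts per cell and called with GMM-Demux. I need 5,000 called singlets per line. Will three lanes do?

**Best answer:** That depends on a filter that treats any extra signal as a real event. Across thousands of ordinary objects, background can trigger such a rule more often than real events do. Crystallographers meet this when they detect bound compounds as departures from an average map: floppy protein loops also depart from it, and bury the true hits.

Your false hits would be singlets discarded as doublets, making three lanes look insufficient. GMM-Demux and HTODemux can overcall increasingly past an optimal depth, probably because stray tags begin scoring positive. The evidence is too thin to locate your optimum.

Your loading predicts 9.6% doublets, five-sixths of them visible, so expect 8% called. Three lanes would leave about 5,500 cells per line before unassigned losses.

Book three, but use demux_tags or deMULTIplex2, and compare with that 8% before buying reads. Around 100 counts per cell usually suffices, though noisy libraries may need more. Check for missing doublets and surplus unassigned cells too, especially if you try hashSolo or hashedDrops.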